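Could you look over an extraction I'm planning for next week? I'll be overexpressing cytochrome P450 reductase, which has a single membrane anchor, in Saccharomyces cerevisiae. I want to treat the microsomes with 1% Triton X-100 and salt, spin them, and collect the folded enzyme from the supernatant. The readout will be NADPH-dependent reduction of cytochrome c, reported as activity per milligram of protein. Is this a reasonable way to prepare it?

Yes, it is. I would object to Triton on yeast membranes if you were after misfolded, disulfide-linked aggregates of an anchored protein for isoelectric focusing. Triton washes make those aggregates bigger, and reducing urea buffer then fails to dissolve them. Your target is folded enzyme, collected in the detergent extract for an activity assay. Mild detergent shields its hydrophobic anchor and keeps it soluble, whereas a urea and thiourea buffer would unfold it and destroy the activity.

Prepare the microsomes cold, with protease inhibitors, and save a portion to assay as starting material. Add your Triton and salt buffer and mix gently on ice, avoiding foam. Spin at about 100,000 × g for an hour at 4°C, then take the supernatant.

Follow cytochrome c reduction at 550 nm, keeping the final detergent and salt concentrations equal in all cuvettes and including a blank without NADPH. Use initial rates, and measure protein with a detergent-compatible assay. Go ahead with the Triton extraction you have planned.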